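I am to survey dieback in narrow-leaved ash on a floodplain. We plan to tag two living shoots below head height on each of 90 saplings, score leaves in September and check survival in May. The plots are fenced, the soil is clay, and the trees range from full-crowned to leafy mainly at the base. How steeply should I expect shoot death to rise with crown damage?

What I can tag changes with the condition of the tree. When groups contain different mixtures of members, the mixture gets read as a difference in the whole. Ancient dental plaque has this problem: older samples more often hold a sister species of a gum bacterium, and lumping the two makes one species seem to have gained virulence genes recently.

My crown classes correspond to the time periods, and basal sprouts to the unrecognised relative. If sprouts survive well, my curve will flatten or even fall, and ruined trees will seem to be coping.

In common ash, very vigorous shoots, usually collar sprouts, can suffer much less necrosis and death than ordinary ones. The evidence is thin and the reason unknown, so for my species this is only a suspicion. I'll tag branch terminals wherever possible, record each shoot's origin and leaf count, and plot both outcomes against those within plots. Shoots with more than 20 leaves will provisionally form their own class, and I'll estimate the slope with and without them.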